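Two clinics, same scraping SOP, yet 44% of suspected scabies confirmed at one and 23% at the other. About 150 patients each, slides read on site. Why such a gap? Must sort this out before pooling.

My best bet is a difference in who gets scraped or how well the lesions are sampled, since an SOP rarely controls either. Chance is unlikely, as the gap is 21 percentage points with a 95% confidence interval of roughly 10 to 31.

- The patients may differ. A clinic that scrapes every itchy rash, or sees many people already treated, will confirm fewer than one seeing untreated contacts with burrows. Compare referral source, recent treatment, symptom duration and burrows, then apply one definition of suspected scabies, such as the IACS 2020 clinical criteria.
- The sampling may differ. Yield depends heavily on finding an intact burrow and scraping deeply enough. Break the results down by operator, watch a few scrapings at each site, and train everyone together on lesion choice and number of sites.
- The reading may differ. One clinic may scan only part of the coverslip or ignore faecal pellets, while the other may mistake debris for pellets. Ask each how it handles cut mite parts and hatched eggshells, since these are often all a slide contains and can be passed over as debris. Agree on what counts using reference images, record both kinds of fragment separately, and require a full scan at 100×. Check the mountant too, because KOH can dissolve pellets.

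Start with the records and a blinded slide exchange, using all retained slides or about 40 per clinic, including positives and negatives. If readers disagree on the same slides, reading is contributing, and scoring with and without fragments will show how much they explain. If they agree but one clinic's slides hold little skin material, suspect sampling. If both look sound and the gap shrinks among comparable patients, it is case mix. Wet mounts keep poorly, so you may need fresh slides read twice on the same day. If it remains unclear, have one experienced operator sample alongside local staff at both clinics.

You can pool with clinic as a stratifying variable if the cause is case mix, reporting both rates. Reading differences call for a central reread where slides survive. If a clinic ignored fragments and its slides are gone, say so and report its rate as a lower bound, without applying a correction factor. Poor sampling cannot be repaired afterwards, so present results by clinic and avoid treating negative scrapings as absence of scabies.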